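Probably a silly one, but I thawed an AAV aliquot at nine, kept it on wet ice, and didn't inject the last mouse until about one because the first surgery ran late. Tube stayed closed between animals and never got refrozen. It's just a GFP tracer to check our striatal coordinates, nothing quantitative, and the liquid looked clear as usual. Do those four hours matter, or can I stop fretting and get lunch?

Go and get lunch. AAV is a sturdy virus, and four hours in a closed tube on wet ice is an ordinary surgery day. I wouldn't expect any noticeable difference between the first and last mouse, and you can use your usual expression time.

If there's any left, label it with the thaw date and keep it at 4°C, where it should be fine for another coordinate check over the next week or so.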